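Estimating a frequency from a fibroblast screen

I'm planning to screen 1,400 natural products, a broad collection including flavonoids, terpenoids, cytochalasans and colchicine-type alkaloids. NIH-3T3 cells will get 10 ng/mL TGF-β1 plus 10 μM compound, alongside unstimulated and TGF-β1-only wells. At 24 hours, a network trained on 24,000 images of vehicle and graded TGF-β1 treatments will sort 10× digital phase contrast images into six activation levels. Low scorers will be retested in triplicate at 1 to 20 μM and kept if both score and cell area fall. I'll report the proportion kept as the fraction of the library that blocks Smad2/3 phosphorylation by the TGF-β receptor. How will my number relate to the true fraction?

Your signal travels from receptor to phosphorylated Smad2/3, through nuclear entry, transcription and translation, to cytoskeletal remodelling and finally an image. A compound acting anywhere after phosphorylation can lower the score while leaving your intended target untouched.

That route is substantial in this library. Cytochalasans disrupt actin and colchicine-type alkaloids depolymerize microtubules, so both can shrink or round cells at these doses with receptor signalling intact. Your network has seen only vehicle and TGF-β1, and must assign those cells to one of six levels, probably a low one. The retest keeps them, because their effects are reproducible and falling area is the very thing they cause. Just 14 such compounds would add one percentage point, probably more than the true blocker frequency.

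Some real blockers will also be lost through weak potency, serum binding or instability. However, direct receptor inhibitors should be rare, so these losses are unlikely to offset the gains.

Your number will most likely overestimate the true fraction, possibly severalfold. Report it as the fraction suppressing TGF-β1-associated morphology. To estimate blockade, measure phospho-Smad2/3 against total Smad2/3 about 30 to 60 minutes after stimulation, with SB-431542 as a positive control, in every kept compound and a sample of rejects.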